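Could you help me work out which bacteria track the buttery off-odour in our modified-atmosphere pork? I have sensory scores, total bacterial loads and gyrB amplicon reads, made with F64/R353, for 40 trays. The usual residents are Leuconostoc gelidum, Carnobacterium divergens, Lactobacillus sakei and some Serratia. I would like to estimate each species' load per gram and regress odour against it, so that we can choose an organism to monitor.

Fix the proportions before fitting anything. These primers also copy parE, which provides most Leuconostoc and Carnobacterium reads. Counting gyrB alone would shrink both severalfold and credit their load to L. sakei and Serratia, potentially implicating the wrong organism.

First, classify reads against gyrB and parE references together. Next, divide each species' summed reads, without halving, by the tray's total for both genes. Multiply by total load, then regress odour on the logarithm. These loads are approximate and only lightly validated, so confirm your leading candidate by species-specific qPCR.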